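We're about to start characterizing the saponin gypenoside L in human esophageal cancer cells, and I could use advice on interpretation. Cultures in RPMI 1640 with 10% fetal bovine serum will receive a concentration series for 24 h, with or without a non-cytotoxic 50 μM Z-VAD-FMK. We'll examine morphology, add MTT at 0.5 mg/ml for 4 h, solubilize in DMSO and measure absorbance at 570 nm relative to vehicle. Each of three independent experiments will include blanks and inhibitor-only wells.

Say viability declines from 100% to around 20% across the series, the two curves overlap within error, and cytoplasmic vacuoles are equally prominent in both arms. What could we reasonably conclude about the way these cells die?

If caspases were needed for this death, inhibiting them should shift the curve towards higher gypenoside L concentrations or raise its floor. A fall to 20% leaves ample room to see rescue, and the intermediate concentrations would reveal protection that an overwhelming top dose might conceal.

One possibility is that Z-VAD-FMK failed to act, since lack of toxicity does not demonstrate inhibition. However, it is cell-permeable and irreversible, and 50 μM is ordinarily sufficient in serum-containing cultures over 24 hours. Partial inhibition should usually give some protection, so complete overlap would require near-total failure. That is unlikely, and showing blockade of PARP cleavage after a known apoptotic stimulus would readily confirm activity.

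MTT also measures reducing capacity, which can fall through growth arrest or metabolic injury. For cells doubling roughly daily, complete arrest would leave about half the control signal, so arrest alone cannot readily explain 20%. Substantial cytotoxicity is likely, although dye exclusion is needed to state what fraction has actually died.

The reasonable conclusion is that gypenoside L causes a largely caspase-independent loss of viability, probably non-apoptotic death, accompanied by vacuolation that is also caspase-independent. This does not show that caspases are never activated, or that the vacuoles cause death, and it does not distinguish lysosomal or autophagy-associated death from paraptosis or methuosis. The useful next step is to identify the vacuoles with LAMP1, LC3, an endoplasmic reticulum marker and fluid-phase dextran, while following whether they appear before membrane integrity is lost.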